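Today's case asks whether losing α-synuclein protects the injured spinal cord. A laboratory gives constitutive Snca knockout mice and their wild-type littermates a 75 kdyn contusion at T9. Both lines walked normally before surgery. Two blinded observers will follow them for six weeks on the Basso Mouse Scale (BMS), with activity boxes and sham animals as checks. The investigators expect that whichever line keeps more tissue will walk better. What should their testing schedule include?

Score both genotypes before and 15 minutes after a D1/D5 agonist. Your instinct may be to keep dopaminergic drugs away from these animals, but untreated knockouts can finish about two BMS points behind despite retaining more axons. Injury probably exposes weak dopamine drive that they previously compensated for. Shams miss this, and activity can look normal. A direct agonist bypasses dopamine release.

So, on days 7 and 14, take the usual score, inject SKF-81297 at 1 mg/kg intraperitoneally, and have the same blinded observers rescore. Subtract before from after for each mouse, and note who reaches plantar stepping, meaning BMS 4 or above. Time movement for 10 minutes with and without drug.

If only knockouts briefly improve, without moving more, their stepping circuits probably survive but lack drive. Equal gains suggest nonspecific facilitation, and no gain settles nothing.

The evidence is thin, so add randomized vehicle groups and test the genotype-by-treatment interaction. Keep your recovery curve drug-free, and let axon and neuron counts answer the question about protection.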